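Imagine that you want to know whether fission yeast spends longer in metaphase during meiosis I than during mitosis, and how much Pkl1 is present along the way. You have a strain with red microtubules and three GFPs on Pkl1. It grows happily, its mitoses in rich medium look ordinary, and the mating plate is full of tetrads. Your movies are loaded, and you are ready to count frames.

Meiosis I can expose a weakened motor that growth, mitosis and spore counts all conceal. Expect this fusion to prolong metaphase, shorten that spindle and give anaphase protrusions in virtually every zygote. Your frame count would partly measure the tag! So film an untagged strain alongside it, in rich-medium mitosis, mating-medium mitosis and meiosis I, right through breakdown. Compare each phase separately, and look for those protrusions. Take metaphase timing from the untagged cells, and measure Pkl1 only where the strains agree, which should be the end of assembly.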